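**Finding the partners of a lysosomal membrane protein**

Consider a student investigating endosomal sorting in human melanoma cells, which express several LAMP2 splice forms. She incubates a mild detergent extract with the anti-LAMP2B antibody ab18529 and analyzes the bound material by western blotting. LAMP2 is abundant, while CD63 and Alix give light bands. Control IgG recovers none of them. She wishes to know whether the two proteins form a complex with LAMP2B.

She must first establish which isoforms are on the beads. Although sold for LAMP2B, ab18529 can precipitate considerable LAMP2A, whose associated proteins include CD63 and Alix. An IgG control cannot reveal this, and the isoforms run together on a pan-LAMP2 blot.

The essential check is to probe the eluate with the LAMP2A antibody ab18528. She should run anti-LAMP2A, pan-LAMP2 and IgG precipitates from equal lysate portions alongside it, blotting all four for both isoforms and both partners. LAMP2A in the anti-LAMP2B lane means that neither partner can yet be assigned.

She should then disrupt exon 9A to remove LAMP2A alone, verify that the input retains LAMP2B, CD63 and Alix, and precipitate again. A LAMP2B partner survives this knockout but vanishes when LAMP2B is removed. A band lost with LAMP2A depends on that isoform.

Evidence for the cross-reaction is limited and qualitative, so its extent must be measured for each antibody lot. Mixed capture does not exclude binding to LAMP2B, but it cannot support a claim of a LAMP2B complex.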